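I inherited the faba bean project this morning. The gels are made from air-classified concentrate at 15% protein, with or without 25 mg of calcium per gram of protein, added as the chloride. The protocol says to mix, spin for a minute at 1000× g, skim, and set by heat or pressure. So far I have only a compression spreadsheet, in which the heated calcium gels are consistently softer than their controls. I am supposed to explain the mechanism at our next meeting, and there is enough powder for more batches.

I should compare hardness with small-strain modulus and cut faces before proposing any mechanism. The calcium goes in before the spin, so the mixture may already be a weak gel that will not release its air. Heating would merge that air into cavities, while pressure would shrink it. I could get soft cores every time from a perfectly sound network.

I'll start with fresh suspensions and measure tan δ, the loss modulus over the storage modulus, G″/G′. Anything below one flags possible air retention.

After setting, I need G′ again, because cavities usually disturb it less than they disturb fracture. That means a roughened plate against slip, a strain sweep to find the linear range, and comparisons at 1 rad/s. Matching cores get two compressions, giving hardness and cohesiveness, the second force area over the first. Then I'll halve gels from all four treatments and photograph them. Electron microscopy would sample too little area.

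The decision comes from lining these up. If G′ holds while hardness and cohesiveness drop and cavities grow, I'll suspect defects. If G′ drops along with hardness and the faces look solid, I can suggest a weaker network. If both climb, as they may under pressure, I have support for reinforcement, though no proof of calcium bridges.

Should the cavities differ, I'll degas another batch first, remix it gently after spinning, and only then ease in the calcium. That control makes sense but hasn't been validated, so I must see fewer cavities before interpreting any recovery in hardness. Coarse aggregation could still be part of the story.

Two loose ends remain. Calcium chloride lowers pH, so I'll measure that and prepare a calcium-free control to match. I'll also weigh expelled liquid, especially after pressure. Losing a mass fraction s takes concentration c to at most c/(1 − s), so losing a tenth could bring my 15% to nearly 17% and add firmness by itself.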